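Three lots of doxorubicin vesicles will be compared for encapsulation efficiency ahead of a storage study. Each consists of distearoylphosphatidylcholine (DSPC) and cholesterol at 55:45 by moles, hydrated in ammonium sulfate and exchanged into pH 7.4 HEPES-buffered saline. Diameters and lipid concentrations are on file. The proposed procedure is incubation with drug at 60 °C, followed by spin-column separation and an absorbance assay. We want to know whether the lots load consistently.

Loading will proceed at 60 °C in neutral buffer as proposed. Room temperature and pH 9 Tris are preferable for Span 60/cholesterol/Solutol niosomes, whose gradient apparently escapes on heating. These lots are built from DSPC, a rigid phospholipid that holds its gradient and needs warmth to admit doxorubicin efficiently. After cooling, we will dissolve and assay samples taken before and after the column. Efficiency will be 100 times the final drug-to-lipid ratio divided by the initial ratio, and differences between lots will be judged against the spread of replicate loadings.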